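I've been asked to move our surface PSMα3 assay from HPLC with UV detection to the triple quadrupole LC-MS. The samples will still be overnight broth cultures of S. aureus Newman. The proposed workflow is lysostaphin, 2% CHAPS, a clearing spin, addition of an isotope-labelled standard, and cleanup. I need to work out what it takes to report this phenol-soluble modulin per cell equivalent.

The digestion and spin come before the labelled standard, so it cannot correct for anything lost there. That preparation leaves less PSMα3 in the extract than washing intact Newman cells, and changing detectors won't bring it back. Adsorption or proteolysis might be responsible, but I needn't settle that.

I'll drop the lysostaphin, vortex the pellet from 5 ml in 300 µl of 6 M guanidine hydrochloride for 10 minutes, and spin for 5 minutes at 20,400g. Then I'll add standard to the supernatant, desalt, and report extractable surface PSMα3 per cell equivalent.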